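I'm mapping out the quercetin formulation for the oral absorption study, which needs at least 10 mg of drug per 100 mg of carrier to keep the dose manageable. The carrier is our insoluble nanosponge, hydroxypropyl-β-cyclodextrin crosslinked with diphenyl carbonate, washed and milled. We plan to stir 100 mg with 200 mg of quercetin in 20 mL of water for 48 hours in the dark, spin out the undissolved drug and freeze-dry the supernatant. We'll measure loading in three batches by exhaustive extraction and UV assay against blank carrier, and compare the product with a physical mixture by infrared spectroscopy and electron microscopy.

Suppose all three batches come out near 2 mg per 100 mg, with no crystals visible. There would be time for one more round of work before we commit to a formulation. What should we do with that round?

Your carrier is insoluble, so the spin that removes undissolved quercetin should remove most of the nanosponge too, along with whatever drug it has taken up. The supernatant would hold fine particles, any soluble cyclodextrin fragments left after washing, and a little dissolved quercetin. The UV assay would count all the quercetin in that residue, bound or free, so 2 mg per 100 mg may say very little about the bulk carrier.

For scale, if only 5 mg of solid came through, just 0.1 mg of quercetin would give your result. That is 5 µg per mL of supernatant, around what water alone might dissolve. Three batches would agree because they went through the same separation. Seeing no crystals would not establish inclusion either, since so little drug is easily missed by microscopy, and its infrared bands could be buried under those of the carrier.

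I doubt the assay itself is at fault, because exhaustive extraction and the carrier blank cover trapped drug and background absorbance. Darkness limits photodegradation, and although some oxidation is possible, the large excess of solid should keep the water saturated. That also means more quercetin would not help, and longer stirring is unlikely to give a fivefold gain. Nor is your target obviously beyond the carrier. If about two thirds of its mass is cyclodextrin, one molecule per cavity would be roughly 14 mg per 100 mg, though not every cavity will be accessible.

I would spend the round loading from solvent and keeping all the solid. Dissolve quercetin in ethanol, add nanosponge at about 12 mg of drug per 100 mg of carrier, let it soak, and evaporate to constant weight under vacuum, making three batches with no spin.

Drug content will then meet the target almost by construction, so it cannot be your test of success. Compare the product with a physical mixture at the same ratio by powder X-ray diffraction, to see whether the drug has simply recrystallized, and by dissolution in simulated intestinal fluid. Commit if it is largely noncrystalline and releases clearly more dissolved drug. I am fairly sure the present method discards most of your carrier, but only moderately hopeful that it will hold the full dose in a useful form.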